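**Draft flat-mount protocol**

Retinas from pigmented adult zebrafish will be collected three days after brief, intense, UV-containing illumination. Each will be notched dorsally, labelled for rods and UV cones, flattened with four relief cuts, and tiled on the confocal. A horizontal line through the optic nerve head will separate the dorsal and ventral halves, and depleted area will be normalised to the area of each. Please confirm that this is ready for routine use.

**Comments**

The draft lets a natural marker decide where one half ends and the other begins. Unless the marker happens to be central, this transfers a belt of tissue across the boundary. Normalising adjusts for the sizes of the resulting pieces, but cannot return anything within that belt to its proper side.

The zebrafish nerve head is ventral, and flattening won't change that. In sections, most of the rod damage from this exposure occupies the belt between nerve and midpoint. Your mounts will probably also score it as dorsal, which could invert the rod comparison. Cuts and stretching make the size of the error uncertain, so the revision should include a check against sections.

1. Trace from the ventral to the dorsal margin through uncut tissue, and place the boundary at half that length. Repeat at matched anterior, central and posterior levels.
2. Mark borders for each subtype separately. For rods, require at least 50% less rhodopsin signal than at equivalent positions in unlesioned mounts.
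3. Express the extent on each side of the midpoint as a percentage of half the trace.
4. Plot borders, midpoint and nerve together, and compare the first batch with sections of the fellow eyes, also divided at the arc midpoint.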